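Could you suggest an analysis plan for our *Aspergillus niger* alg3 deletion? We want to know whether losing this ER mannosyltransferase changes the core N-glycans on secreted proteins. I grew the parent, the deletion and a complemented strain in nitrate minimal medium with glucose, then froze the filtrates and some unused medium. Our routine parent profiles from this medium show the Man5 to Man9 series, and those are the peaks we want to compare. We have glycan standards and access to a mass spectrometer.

Use the filtrates you have. A second medium matters when the parent might leave a pathway unused, so that removing it changes nothing, as with *A. fumigatus* Och1 in minimal medium. You are asking about core glycans, which your parent already makes under these conditions.

Release N-glycans from total secreted protein, treating the unused medium the same way, and run them beside your standards. Look for a change in the core series that complementation reverses. Check altered peaks by mass spectrometry and mannosidase digestion, since position alone will not identify them.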